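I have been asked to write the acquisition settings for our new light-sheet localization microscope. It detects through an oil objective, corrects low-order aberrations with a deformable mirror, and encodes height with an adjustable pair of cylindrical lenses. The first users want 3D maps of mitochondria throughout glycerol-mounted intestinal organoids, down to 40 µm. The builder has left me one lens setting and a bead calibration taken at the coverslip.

Can I just lock the lenses there? The light sheet reduces background, but the emission still crosses the same index mismatch. Spherical aberration will grow with depth, and the mirror will leave its higher orders. Those suppress ellipticity whichever component supplies the astigmatism, so deep mitochondria would come out flattened.

I could calibrate at every depth, but a shallow curve would still turn small width errors into large z errors. I need to restore the slope, which means turning the lenses up as I go deeper.

I will use the builder's curve of width difference against z as my reference. For each depth, I will simulate the point spread function with our aperture and indices, refocus, and remove only the mirror's corrected modes. Then I will sweep the astigmatism, fit the spots with our software, and save the amplitude that matches the reference. Converting those amplitudes to lens settings gives me a lookup table to apply after correction.

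The table is only a prediction for this instrument, so I will test it at depth with stage steps scaled for focal shift.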